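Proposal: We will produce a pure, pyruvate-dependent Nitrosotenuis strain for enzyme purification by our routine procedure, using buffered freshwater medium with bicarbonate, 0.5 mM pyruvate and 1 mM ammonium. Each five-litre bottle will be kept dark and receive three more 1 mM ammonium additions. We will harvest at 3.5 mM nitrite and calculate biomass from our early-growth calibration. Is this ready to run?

Review: The plan tops up the energy source alone, then treats activity as evidence of production. Cells missing a secondary requirement can stay busy while adding little substance. Isolated mouse muscle shows the pattern when stretched in a simple buffer. Its growth signalling responds without any detectable gain in protein synthesis, possibly for lack of nutrients found in complete medium.

Here the reassuring activity is nitrite formation, and the doubtful supply is pyruvate, which ends at one eighth of the ammonium added. I suspect that the pellets will be smaller than calculated.

In Nitrososphaera viennensis, peroxide scavenging consumes pyruvate, and running low probably explains why cells level off under still-rising nitrite. The working rule is at least one mole per two moles of cumulative ammonium. Before approval, please pilot the routine bottle against one given 0.5 mM pyruvate with each feed, for 2 mM in total. Count cells through to harvest, and keep the nitrite calculation only where those counts support it.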